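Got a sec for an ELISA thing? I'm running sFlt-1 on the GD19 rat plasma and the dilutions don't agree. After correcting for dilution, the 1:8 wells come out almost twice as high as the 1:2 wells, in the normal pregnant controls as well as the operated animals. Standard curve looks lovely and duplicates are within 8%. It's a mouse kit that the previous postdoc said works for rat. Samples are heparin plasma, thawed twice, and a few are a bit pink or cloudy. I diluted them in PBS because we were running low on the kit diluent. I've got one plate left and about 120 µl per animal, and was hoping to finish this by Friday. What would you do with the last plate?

I'd use a few strips to find a dilution that works, then run everything at that dilution. This looks like matrix interference: plasma suppresses the signal at 1:2, and may still at 1:8. PBS could be contributing, as could weak rat cross-reactivity.

- Get more kit diluent if you can. Otherwise, use PBS with 1% BSA for both standards and samples.
- Thaw once more on ice, spin at 10,000 g for 10 minutes, and avoid the pellet and fat. Flag the pink samples.
- Use four strips for standards plus control and operated pools at 1:4, 1:8, 1:16 and 1:32, in duplicate. Pooling 10 µl per animal spares your samples.
- Choose the lowest dilution that agrees with the next within 20% after correction and sits comfortably on the curve.
- Run the remaining strips with a fresh curve. That fits 24 animals in duplicate, so use singles if you have more.

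Both runs should fit before Friday if you refrigerate the samples and run them back to back. Check first that you have enough standard and conjugate.

If the values never level off, save the plasma for a rat-validated kit, or run everything at 1:8 and report it as a provisional, relative comparison. Either way, don't combine these results with the earlier plate.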